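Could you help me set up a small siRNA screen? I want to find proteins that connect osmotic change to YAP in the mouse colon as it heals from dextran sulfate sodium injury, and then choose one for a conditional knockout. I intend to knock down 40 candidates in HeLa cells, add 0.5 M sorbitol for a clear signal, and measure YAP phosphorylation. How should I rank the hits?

Rank them at about 0.1 M sorbitol, which approximates the rise in the healing colon. In HeLa cells, 20 minutes at that dose lowers YAP phosphorylation, and the response needs the kinase OXSR1. In HEK293T cells, 0.4 M pushes phosphorylation up. Stress intensity may account for the contrast, or the starting level of phosphorylation may. In either case, a screen at 0.5 M could send you breeding mice for a gene that belongs to a different response.

1. Set the dose from the tissue. Subtract the osmolality of uninjured colon contents from that of injured contents. The difference in mOsm/kg is approximately the sorbitol to add in mM, about 100 for your model. For a final 0.1 M, add 0.2 mL of 1 M sorbitol made in culture medium to 1.8 mL in the well.

2. Fix the seeding density and serum level, because both alter basal YAP phosphorylation.

3. Establish the direction in your HeLa stock, as it isn't consistent from lab to lab. Treat cells carrying control siRNA with 0, 0.1, 0.2 and 0.4 M for 20 minutes. Blot for phospho-S127 and divide by total YAP.

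4. Measure CTGF or CYR61 mRNA before describing the response as activation or inhibition. Strong sorbitol treatment can send YAP into the nucleus even while its phosphorylation climbs.

5. Screen each knockdown at 0 and 0.1 M for 20 minutes. Include nontargeting siRNA as the reference and OXSR1 siRNA as a control expected to block the fall. Watch for knockdowns that thin the culture and so shift its baseline.

6. Rank candidates by how much they weaken the sorbitol response, comparing each with its own untreated wells. Confirm the leaders with a second siRNA and the transcript assay.

Take the strongest confirmed hit at 0.1 M forward to the mouse.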